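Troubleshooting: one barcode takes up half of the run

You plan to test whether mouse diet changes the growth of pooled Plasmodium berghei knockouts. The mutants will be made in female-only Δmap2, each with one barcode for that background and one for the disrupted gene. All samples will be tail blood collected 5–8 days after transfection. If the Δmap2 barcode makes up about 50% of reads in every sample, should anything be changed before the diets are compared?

When every mutant carries one shared barcode and one of its own, the shared barcode should supply half the reads. Your result would therefore be normal.

Δmap2 slips below that level and varies widely in oocysts and gland sporozoites after crossing to Δnek4 males in Anopheles coluzzii, which is why those screens should use Δhap2. Your samples are all blood from days 5–8, when both backgrounds remain near 50%. Keep Δmap2, express each gene's reads as a fraction of all gene barcode reads, and compare growth between diets.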